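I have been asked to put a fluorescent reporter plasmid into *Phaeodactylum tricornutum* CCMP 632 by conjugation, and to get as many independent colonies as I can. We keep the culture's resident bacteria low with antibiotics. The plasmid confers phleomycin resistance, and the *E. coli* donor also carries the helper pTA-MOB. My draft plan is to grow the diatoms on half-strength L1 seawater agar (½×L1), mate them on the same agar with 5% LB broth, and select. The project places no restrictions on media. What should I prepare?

The line I need to change is the first growth step. I left LB out of it because an alga grows on light and minerals. But in antibiotic-maintained CCMP 632, four days on agar with 5% LB more than doubles the harvest, and also more than doubles the colonies obtained per cell in the subsequent mating. Scraping extra plain plates would make up the cell number and still leave me with under half the colonies.

My working order will be as follows.

1. I will pour ½×L1 plates with 1% agar and 5% LB, enough for both growth and mating.
2. I will grow the diatoms on them for four days at 18°C, with 14 hours of light a day, then harvest, count and resuspend at 5 × 10⁸ cells/mL.
3. For the mating day, I need 50 mL of donor at an OD600 of 0.8–1.0, pelleted and resuspended in 600 µL of SOC medium.
4. I will mix 200 µL of donor with 200 µL of diatoms, spread this on a fresh LB-containing plate, and leave it in the dark at 30°C for 90 minutes.
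5. The plate then goes back under growth conditions for two days. I should not trim this, since in 12-well matings one day gives only about a third as many colonies, and immediate selection gives almost none.
6. I will resuspend the cells in L1, spread a portion on LB-free ½×L1 agar with 20 µg/mL phleomycin, and allow 7–10 days for colonies.

Is there any reason to stay with plain growth plates? I would if we needed defined medium or strictly photosynthetic growth, or if they already gave all the clones we wanted. None of that applies, and ours is the very strain and upkeep for which the gain holds. I will put LB in both sets of plates.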